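Casamino acids, a protein digest added to bacterial media, can carry an unidentified compound that delivers iron. Cultures given no iron carrier then grow well anyway, and a useful carrier under test appears to offer nothing.

Likewise, a protein synthesis mixture assembled without nucleoside diphosphate kinase can still contain it as an impurity in other components. Making more then matters less than it should. In both cases, the control already has the treatment.

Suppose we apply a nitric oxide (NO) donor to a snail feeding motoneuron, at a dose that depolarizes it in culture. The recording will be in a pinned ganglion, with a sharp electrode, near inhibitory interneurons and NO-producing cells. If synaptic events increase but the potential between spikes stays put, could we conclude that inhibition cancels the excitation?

Here too something is added where it may already be plentiful, which shrinks its apparent effect. The NO-producing cells correspond to the digest and the impurity, so you could credit inhibition with hiding a response that is already fully on. Tissue can saturate itself with NO. Since this source is living, block it before blaming the circuit:

1. Incubate ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, with time-matched vehicle controls.
2. Apply the same donor dose, which bypasses the inhibited NO synthase.
3. Compare the groups' voltage changes at 30 seconds and 3 minutes. Recovery toward the culture response supports saturation.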